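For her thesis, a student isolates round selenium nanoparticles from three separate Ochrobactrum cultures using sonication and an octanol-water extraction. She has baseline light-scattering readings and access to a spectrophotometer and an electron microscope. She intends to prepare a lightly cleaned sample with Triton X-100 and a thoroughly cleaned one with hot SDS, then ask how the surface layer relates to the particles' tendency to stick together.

Question 1. Should she expect the lightly cleaned sample to stay better dispersed?

No. Triton usually leaves most protein and carbohydrate in the lipid-rich cap, but it can cause more aggregation than boiling SDS, which removes most protein. Triton may disturb a stabilizing inner layer while retained SDS supplies charge, though this is unproven. Nor is SDS dependable. Even one strain can show either no significant growth or stepwise growth with cap loss, and the reason is unknown.

Question 2. How should she find out what each wash removes?

She should keep part of every batch untreated and expose other parts to 2% Triton for 20 minutes at 27°C, or to 10% SDS with 0, 10 or 30 minutes of boiling. Everything gets two water washes and triplicate measurements. After pelleting and resuspending, she assays the supernatant on its own, since detached material is no longer cap.

She measures carbohydrate on the particles themselves, to include tightly bound sugars, with phenol-sulfuric acid at 490 nm. Selenium interferes, so she adds synthetic selenium nanoparticles to the standards until backgrounds match each sample. For protein, she spots particles onto filter paper, rinses with methanol, stains with Coomassie, destains, and reads eluted dye against albumin at 595 nm. For lipid, she extracts with 2:1 chloroform:methanol and reads the sulfo-phospho-vanillin reaction against oleic acid at 540 nm, remembering that saturated fatty acids go undetected. With each component expressed per milligram of dry particles, the fraction lost is 1 − treated/untreated.

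Question 3. How does she decide whether the particles aggregated?

She needs separate readings of diameter, polydispersity and zeta potential in water. Growth suggests aggregation, but constant size does not prove the cap survived. She should view several electron microscope fields, since single particles can accompany clumps and very broad distributions make scattering diameters untrustworthy. The pattern is not consistent across laboratories, so she must confirm it against her controls.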